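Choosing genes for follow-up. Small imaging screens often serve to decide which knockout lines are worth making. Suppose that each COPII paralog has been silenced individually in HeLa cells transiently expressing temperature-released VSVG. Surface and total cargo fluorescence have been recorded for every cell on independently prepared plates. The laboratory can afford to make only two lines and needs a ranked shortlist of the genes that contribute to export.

Rank genes by their effect in high expressers. A surviving paralog can probably carry modest cargo loads, so pooling cells or excluding bright ones may drop a real contributor from the shortlist. Fix shared expression boundaries within each replicate, starting with the brightest fifth of controls as high and dividing the rest into low and medium. Calculate each cell's background-corrected surface-to-total ratio, then report 100 × (1 − knockdown median / control median) for every class. No cutoff is established, so check that the shortlist survives moving it.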